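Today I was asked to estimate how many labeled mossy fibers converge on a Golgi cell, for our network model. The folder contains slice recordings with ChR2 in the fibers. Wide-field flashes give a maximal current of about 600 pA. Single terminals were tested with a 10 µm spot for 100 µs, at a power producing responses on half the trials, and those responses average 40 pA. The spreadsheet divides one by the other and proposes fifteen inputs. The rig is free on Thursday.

The count is maximal current divided by single-fiber current, so I need to trust the denominator. It was measured at threshold with light directly on the terminal. There, slow depolarization may let in too little calcium for normal release, producing tardy, variable, miniature-like events. If 40 pA is only about 40% of the real value, the denominator becomes 100 pA and fifteen inputs become six. That only illustrates the stakes. The effect is thinly documented and labs disagree, so I must measure it here.

Today I can check the old sweeps for long, scattered latencies. On Thursday I will do the following.

1. I will find isolated terminals and raise energy (power × duration) from below threshold, taking 80–100 trials at every level.
2. I will look for events through at least 10 ms, then plot success size, failure fraction, latency and its SD separately.
3. I will fit each terminal's mean responses with a sigmoid and scale energy by its midpoint to compare sites.
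4. I will take unitary amplitude at the lowest energy where size and failures have both flattened, looking for about 1–2 ms latency and 0.1–0.2 ms jitter. Initial growth can come from one fiber, whereas a later step would worry me.
5. I will rely on spot size for isolation, checking at working energy that 2 µm moves extinguish the response within about 10 µm. I will avoid extra power because it spreads activation.
6. I will confirm that TTX removes the response and compare amplitudes with miniature and electrical currents, since TTX block alone cannot establish normal release.

Then I can redo the division. Because the compound response includes fibers that fail, I will use N = mean maximal current / [plateau success amplitude × (1 − plateau failure rate)], assuming roughly linear summation. Until then, fifteen stays out of the model.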